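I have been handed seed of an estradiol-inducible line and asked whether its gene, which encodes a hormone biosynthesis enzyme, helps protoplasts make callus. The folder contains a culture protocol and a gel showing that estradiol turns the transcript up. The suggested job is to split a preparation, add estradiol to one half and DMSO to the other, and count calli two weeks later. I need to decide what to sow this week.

What would the DMSO half represent? The gel tells me that expression rises, but I don't know that it starts at the normal level. With this sort of enzyme, a trickle from the uninduced construct could produce the whole phenotype.

Writing it out helps: induced/vehicle = (induced/wild type) ÷ (vehicle/wild type). If leak and induction help equally, I get one and wrongly dismiss the gene. A genotype-by-dose interaction would lose that benefit too. So I must sow wild type and put it through every treatment, especially those without estradiol.

I also shouldn't assume plating is the best moment to induce. Just before division may be better. I'll look for the first divisions in a practice culture, then probably choose days 0 and 4. Support for that timing is narrow, so I'll keep both.

I'll isolate the genotypes together, match their densities, and leave the medium hormones alone. Each gets an untreated well, plus vehicle and 0.1, 1, and 5 µM estradiol at each time, with DMSO fixed at 0.1% in treated wells. That comes to 18 wells, and the top dose goes first if I run short.

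On day 14, I'll divide calli by protoplasts plated. I need three separate isolations as blocks, with subsamples averaged to one value per well. My main tests will be line against wild type within each treatment, adjusted for multiplicity. Comparisons within the line will then pick the dose and day.

I'll also run RT-qPCR on wild-type, uninduced, and induced cells and plot yield against transcript, regarding uninduced as a possible low dose. It might even be the best one. A gain there could also come from the insertion site or healthier cells, so I want a second line. If the gene is a YUC, I'll check whether low IAA imitates the gain and yucasin reduces callus.

Only if uninduced cells resemble wild type in both transcript and callus will I trust the original split.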